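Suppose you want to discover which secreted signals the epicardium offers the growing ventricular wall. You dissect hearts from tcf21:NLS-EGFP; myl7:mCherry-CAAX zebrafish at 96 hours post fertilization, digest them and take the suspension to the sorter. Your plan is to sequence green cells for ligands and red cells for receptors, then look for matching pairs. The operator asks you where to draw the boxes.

Most of you would draw the green box to exclude all red. Yet a portion of the ventricular epicardium is itself weakly red. You would sacrifice cells lying on that wall, and your ligand list would probably lean toward the outflow tract. So visit the confocal beforehand. Step through intact hearts of this age, plane by plane, and count where the doubly labeled cells sit, because the existing evidence is modest. If they are epicardial, stretch the green box to include those singlets, and take cardiomyocytes as red without green.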